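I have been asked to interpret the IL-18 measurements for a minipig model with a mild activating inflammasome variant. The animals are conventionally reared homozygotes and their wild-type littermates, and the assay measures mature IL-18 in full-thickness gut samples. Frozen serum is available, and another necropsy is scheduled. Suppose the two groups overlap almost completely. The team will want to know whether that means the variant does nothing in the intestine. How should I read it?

Most people would first add more littermates. That would sharpen my estimate, but every extra pig would also carry gut microbes, so I would still be answering only for colonized animals.

In mice, normal intestinal IL-18 depends on those microbes. One mild NLRC4 mutant can look unremarkable in colonized whole gut and still show excess mature IL-18 when germ-free, with wild types near zero. Whether colonization hides a difference or abolishes it is unresolved. I cannot assume pigs do this, but I should check before dismissing the variant.

I will assay the stored serum, then blot whole gut and fresh colonic epithelium for precursor and cleaved IL-18. A rise only in serum or precursor would leave gut maturation open. If the project depended on settling that, I would ask about rearing both genotypes germ-free beside colonized groups of the same age and sex. That would be costly, and a variant needing microbial signals might show nothing.

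For overlapping values, I will write "no detectable whole-tissue effect under conventional rearing" and request the extra samples.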